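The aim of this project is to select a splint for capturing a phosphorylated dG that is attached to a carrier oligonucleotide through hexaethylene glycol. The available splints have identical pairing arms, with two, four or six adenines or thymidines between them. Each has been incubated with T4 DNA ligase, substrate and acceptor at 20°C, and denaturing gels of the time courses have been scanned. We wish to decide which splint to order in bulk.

Yield will be calculated as product divided by the sum of substrate, adenylate and product in each lane. The primary endpoint is six hours.

Spacer length and base will be analyzed jointly. Averaging over either would mislead, because the adenine penalty grows steeply with length. The tether typically spans about 19 Å, which two stacked bases match, whereas six need about 29 Å. Surplus thymidines can loop out, but stacked adenines tend to keep the junction out of reach despite their helix-like appearance.

Two thymidines are therefore the default choice. We expect little difference between bases at two positions, and a difference of tens of times at six. The looping explanation is inferred and the guidance comes mainly from tethered dC, so our dG time courses will decide.

Mostly unreacted substrate will be scored as suspected spacer failure. Adenylate, about one nucleotide above substrate, will instead prompt checks of pairing, incubation time and ATP, which should not exceed 33 µM. Before purchase, a mismatched version of the chosen splint should give roughly 100-fold less product.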